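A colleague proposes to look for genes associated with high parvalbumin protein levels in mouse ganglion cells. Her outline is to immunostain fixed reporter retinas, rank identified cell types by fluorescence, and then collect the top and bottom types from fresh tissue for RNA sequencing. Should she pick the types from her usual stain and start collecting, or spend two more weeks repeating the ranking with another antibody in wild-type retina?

She should spend the two weeks. Large ganglion cells in parvalbumin reporter retina can appear weak under one staining setup and strong under another, while remaining positive in both. Her sequencing could therefore compare wrongly assigned groups. She should apply two independent antibodies together to the wild-type tissue, reversing the dyes in a second piece to tell reagent effects from detection effects. For each stain, she should compare background-corrected ratios between types in the same cells. Approve collection if these agree. Otherwise, require that the groups be described only by labeling intensity with the specified stain.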